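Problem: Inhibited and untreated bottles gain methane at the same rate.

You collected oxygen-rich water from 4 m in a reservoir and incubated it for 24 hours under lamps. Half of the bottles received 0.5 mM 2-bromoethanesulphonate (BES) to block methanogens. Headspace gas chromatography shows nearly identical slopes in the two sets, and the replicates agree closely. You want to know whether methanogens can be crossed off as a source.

The usual approach takes control minus BES as the methanogenic rate, which assumes that BES only inhibits. In lit, oxygenated water it can also stimulate methane production, sometimes many-fold and without detectable methanogen activity. What you measured is:

control rate − BES rate = eM − S

M is methanogenic production, e is the fraction inhibited, and S is the extra net production caused by BES. Matching slopes show only that eM and S are about equal. Both could be zero or both large, even if the inhibitor worked perfectly.

To resolve this, repeat the incubation and measure mcrA and methanogen 16S rRNA genes and transcripts at the start and end, especially in untreated bottles. Their absence, with adequate detection limits, supports a minor contribution. If they are expressed, methanogens remain a candidate despite the matching slopes.

Cancellation is an inferred possibility, so look for signs of stimulation in your own water, such as faster production under BES on other dates. Until you have independent evidence, report only that BES had no detectable net effect.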